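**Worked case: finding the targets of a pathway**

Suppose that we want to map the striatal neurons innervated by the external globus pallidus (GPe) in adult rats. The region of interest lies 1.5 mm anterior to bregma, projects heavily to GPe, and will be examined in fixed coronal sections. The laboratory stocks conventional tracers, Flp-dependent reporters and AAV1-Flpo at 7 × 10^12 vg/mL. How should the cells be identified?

Begin with the fact that traffic runs both ways. When two processes can produce one observation, it is natural to credit whichever has more opportunities. But yield also depends on success per opportunity, so the processes must be separated by something they predict differently.

AAV1 can pass forward into recipient neurons or backward into projecting neurons. Judging by axon numbers, we would reject it and lose a useful method, for at this titer in rat GPe it appears to label mainly recipients. The reason is unknown, and mixed results among laboratories make a local test necessary.

The striatal compartments supply one. GPe boutons are roughly fivefold denser in matrix than in striosomes, while GPe-projecting cells show no preference.

Inject AAV1-Flpo into GPe, add the striatal reporter a week later, and wait more than two weeks. In comparison rats, place 5% FluoroGold at the same GPe site at least four days before perfusion. Separately label GPe axons, confirming VGAT in their boutons, because motor cortical and thalamic axons also favor matrix.

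Stain for mu-opioid receptor and count somata in each striosome and an equal adjacent matrix area, within the reporter's spread. FluoroGold should put about half its cells in matrix. A similar viral share suggests retrograde transport, whereas a strong matrix excess supports mapping the cells as putative recipients.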